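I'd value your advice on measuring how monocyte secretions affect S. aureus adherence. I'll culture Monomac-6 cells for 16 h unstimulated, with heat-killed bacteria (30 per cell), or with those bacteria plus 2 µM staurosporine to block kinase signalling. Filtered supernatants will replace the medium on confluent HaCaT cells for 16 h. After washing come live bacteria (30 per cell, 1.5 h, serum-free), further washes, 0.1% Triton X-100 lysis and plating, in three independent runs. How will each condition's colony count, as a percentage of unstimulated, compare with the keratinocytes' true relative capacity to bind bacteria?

Your filter removes monocytes and bacteria, but staurosporine passes through, so the third supernatant also treats the keratinocytes with it for 16 h. Cells, serum proteins and plastic will take up some, but even a 90% loss leaves 200 nM, roughly within the range that disrupts the cytoskeleton and causes apoptosis overnight. Nearer 2 µM, I would expect extensive rounding, death and detachment. Your washes then discard those cells and any bacteria attached to them. Exposed matrix and plastic can bind some S. aureus, so even the remaining colonies will not all represent keratinocyte binding.

The heat-killed bacteria also shed lipoproteins and wall fragments that pass the filter. These may stimulate HaCaT cells directly, but neither they nor the monocyte cytokines are likely to strip a confluent layer. They affect what you can attribute a binding change to, which a bacteria-only medium incubated without monocytes would settle.

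The live challenge and lysis are smaller concerns. Ninety minutes without serum at 30 bacteria per cell is usually tolerated by healthy HaCaT cells unless the strain is strongly cytolytic, and S. aureus withstands brief 0.1% Triton. Your counts will include internalised as well as surface bacteria.

With unstimulated set to 100%, the heat-killed bacteria condition should therefore track the true relative capacity reasonably well. The staurosporine condition will probably read well below the true binding capacity per cell, quite possibly below 100%, because far fewer keratinocytes remain. That would look misleadingly like proof that monocyte kinase signalling drives adherence. I would pretreat the monocytes and wash out the drug before conditioning, checking that they survive, or remove it by buffer exchange of all the supernatants. Include staurosporine medium processed without monocytes, and count viable attached HaCaT cells in parallel wells after the final wash. Normalising to those counts helps with modest losses, but cannot rescue a dying monolayer.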